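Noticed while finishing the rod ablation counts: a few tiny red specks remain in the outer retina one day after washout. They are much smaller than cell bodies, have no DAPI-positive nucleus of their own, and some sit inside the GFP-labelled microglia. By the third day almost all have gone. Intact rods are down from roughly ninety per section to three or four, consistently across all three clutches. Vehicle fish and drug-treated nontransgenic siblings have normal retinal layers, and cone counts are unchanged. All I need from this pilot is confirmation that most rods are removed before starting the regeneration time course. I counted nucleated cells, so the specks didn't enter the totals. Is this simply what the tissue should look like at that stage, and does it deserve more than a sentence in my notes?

Yes, this is how the retina should look just after rod ablation, and one sentence is enough. The specks are almost certainly remnants of dead rods being cleared: they are small, lack nuclei, turn up inside microglia and are nearly gone by day three. Red fluorescent proteins tolerate acidic phagosomes well, so the signal can outlast the cell.

Counting only nucleated cells was the right measure. Going from about ninety to three or four is roughly 96% depletion, consistent across three clutches, with normal controls and cones spared. That answers the pilot's question without further staining.

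For my notes: "Rods were reduced by about 96% in all three clutches; small anucleate red puncta, some within microglia and consistent with rod debris, were present one day after washout, had largely cleared by day three and were excluded from counts."

I'll save a representative image from each day and start the time course with the same treatment and counting rule, using the three or four surviving rods per section as the baseline for recovery.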